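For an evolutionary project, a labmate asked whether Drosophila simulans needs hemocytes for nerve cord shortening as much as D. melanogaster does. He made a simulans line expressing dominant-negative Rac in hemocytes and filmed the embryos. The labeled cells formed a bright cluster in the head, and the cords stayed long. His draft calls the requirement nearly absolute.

That bright cluster consists of living cells that presumably still secrete collagen IV. In melanogaster, this anterior overload comes with gut herniation, cord deformation and poorer condensation than having no hemocytes, so his claim is probably inflated. He should kill the cells early, for example with hid, and verify their absence throughout the embryo before condensation. Dependence is then 1 − S(ablated)/S(control), where S is length lost over starting length. The melanogaster evidence is slim and may not transfer, so he should compare ablated and Rac embryos directly in simulans.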